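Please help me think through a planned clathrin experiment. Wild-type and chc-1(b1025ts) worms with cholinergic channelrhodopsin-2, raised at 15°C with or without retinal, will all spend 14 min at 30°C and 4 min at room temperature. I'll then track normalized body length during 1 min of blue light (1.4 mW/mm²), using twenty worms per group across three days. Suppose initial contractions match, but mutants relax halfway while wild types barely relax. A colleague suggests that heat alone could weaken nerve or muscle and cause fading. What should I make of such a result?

Channelrhodopsin drives acetylcholine release from motor neurons, which contracts the body-wall muscles and shortens the worm. The initial contraction draws on vesicles already available, while holding it for a minute requires continued replenishment. The temperature-sensitive allele lets animals develop at 15°C with usable clathrin, which you then impair shortly before testing.

For heat alone to explain the fading, it would have to fade the wild types too. They receive the same 14 min at 30°C and the same 4 min recovery, yet barely relax. The matching initial contractions also show that the mutants' nerves and muscles can still produce a full response after heating. A brief spell at 30°C is a mild stress for worms, and your comparison already accounts for it, so your colleague's suggestion would not explain this result.

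Provided the pattern holds across the three days and the retinal-free groups stay near their starting length, I would conclude that normal clathrin heavy chain function is needed to sustain the response to prolonged cholinergic stimulation, while its onset is preserved. That is the pattern expected if the existing vesicle pool is adequate but recycling cannot keep up with release, although body length is an indirect readout of that step. Report the initial shortening and the fraction retained at 60 s for each worm, and compare genotypes with day included as a blocking factor.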